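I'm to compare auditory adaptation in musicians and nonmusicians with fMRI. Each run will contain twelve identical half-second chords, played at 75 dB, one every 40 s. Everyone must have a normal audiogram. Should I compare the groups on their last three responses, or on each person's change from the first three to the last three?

Hearing damage is the obvious worry with musicians, but the audiograms screen for that.

What makes me pause is reading a decline across repeated events. If each event leaves something behind, later readings mix the new response with leftovers, and groups with different leftovers seem to respond differently. In fMRI the leftover is the undershoot. In a rapid block it accumulates and lowers the plateau, so a group with a weaker undershoot appears to adapt less, and I'd have to account for the post-block dip.

But that requires responses to overlap. After 40 s, the response to a brief chord has essentially finished, undershoot included. The twelfth chord starts from a recovered baseline, just as the first does.

So the ordinary choice holds. Late responses alone would confuse adaptation with overall responsiveness. I'll measure each peak against the 4 s before its chord, subtract each person's early mean from their late mean, and compare that change between groups.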